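**Study guide: when longer is weaker**

A laboratory social stress test is meant to provoke responses such as rumination so that treatments can be tested against them. On a second visit, it can still raise the pulse while failing to raise rumination, possibly through lost novelty and relief.

An acidification inhibitor tests whether virus growth needs acidic cell compartments. Present throughout, it may leave final yield untouched, whereas newly added during rapid replication it can reduce yield greatly. Cellular compensation is one unproven explanation. The shared pattern is that prior exposure can hide sensitivity.

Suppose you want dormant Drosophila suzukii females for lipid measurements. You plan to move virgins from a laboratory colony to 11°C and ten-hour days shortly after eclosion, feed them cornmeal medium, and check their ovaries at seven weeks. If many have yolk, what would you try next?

The only observation follows a long exposure, by which time a response may have come and gone.

| Case | Challenge | Effect that may be missed |
|---|---|---|
| Volunteers | Repeated stress test | Increased rumination |
| Cultures | Continuous inhibitor | Reduced yield |
| Flies | Seven cold weeks | Ovarian arrest |

Week seven may thus understate arrest, and you might discard a usable colony or chill it longer to no purpose.

The analogies supply no timetable, but a relative offers a starting point. In D. melanogaster treated this way, yolk is present in roughly half at one to two weeks, rarest near three, and back in about half by six to nine without rewarming. Its deep arrest is temporary and must be located for each strain.

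For D. suzukii this is only a suspicion. Dissect four groups of ten at weeks 0, 1, 2, 3, 4, 6 and 9, scoring stage 8 onwards. A missed window should appear as a trough. If you find one, measure lipids there.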